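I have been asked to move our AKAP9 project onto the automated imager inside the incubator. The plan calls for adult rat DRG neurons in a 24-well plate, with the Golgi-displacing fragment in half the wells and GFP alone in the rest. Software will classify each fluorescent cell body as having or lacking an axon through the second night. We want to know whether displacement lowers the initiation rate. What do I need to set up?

My first concern is that the software will call a dying neuron axonless. The fragment cuts long-term viability in these cells, and I have no reason to think a steadier incubator removes that. I will save it for short assays in visibly healthy neurons.

For the plate, I will start with CRISPR knockout: BFP-marked Cas9 against AKAP9 plus membrane GFP, 0.5–1 µg each and 2 µg at most. Matching wells get a non-targeting guide, in case the plasmid hinders growth. I need sister cultures stained for AKAP9 and GM130 at 48 hours, and at 24–30 hours to interpret early failures.

The classifier needs a separate category for death, which I will check blind. Initiation gets scored only among living cells that began axonless.

I cannot assume knockout spares them. If the harmful part is losing Golgi AKAP9, which is still undecided, I may only be buying time. I will therefore track the same cells a day past the endpoint, and report reduced initiation only if survival matches controls and a second guide reproduces it.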